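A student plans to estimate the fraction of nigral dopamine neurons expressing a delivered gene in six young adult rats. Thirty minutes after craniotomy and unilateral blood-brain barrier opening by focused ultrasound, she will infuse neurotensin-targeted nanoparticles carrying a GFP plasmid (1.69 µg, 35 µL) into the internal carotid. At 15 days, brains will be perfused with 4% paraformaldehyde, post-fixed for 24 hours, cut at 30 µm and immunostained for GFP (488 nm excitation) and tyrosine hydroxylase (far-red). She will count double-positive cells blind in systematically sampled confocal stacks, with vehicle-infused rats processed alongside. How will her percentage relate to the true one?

Fixed brain does fluoresce under 488 nm excitation, so I first wonder about false positives. To inflate her count, that signal must resemble immunostained GFP inside tyrosine hydroxylase-positive cell bodies. Young rats have little lipofuscin and essentially no neuromelanin, and 24 hours in paraformaldehyde usually gives modest background. The vehicle rats share that age and fixation, so they provide a fair threshold.

What might not cancel? Nanoparticles could add inflammation, as could sonication if the controls were spared it. But the resulting autofluorescence would lie mainly in macrophages, microglia and blood deposits, which confocal stacks can separate from dopamine neurons. Far-red signal will not appreciably bleed into green either.

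I also consider the denominator, since injury can suppress tyrosine hydroxylase. That would distort the fraction substantially only if many neurons disappeared from the count, with expressing and non-expressing cells affected unequally. Nothing here suggests that at 15 days.

I expect her percentage to approximate the true fraction expressing GFP at day 15, perhaps slightly low because the faintest cells fall below threshold. She should set that threshold on identically sonicated and imaged vehicle rats, which should score near zero, and report the treated side separately.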